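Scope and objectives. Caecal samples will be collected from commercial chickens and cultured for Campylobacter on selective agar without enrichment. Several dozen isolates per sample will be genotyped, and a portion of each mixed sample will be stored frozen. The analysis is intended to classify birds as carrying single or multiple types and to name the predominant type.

Conventionally, n matching isolates are taken to limit other types to 1 − 0.05^(1/n) with 95% confidence, but this assumes that pickable colonies represent the population. They can misrepresent both caecum and plate. Co-dominant types are often missed, and the sole type recovered may be a minority, however many dozens are examined.

We will therefore profile two materials per bird: bead-beaten frozen contents and a harvest of total plate growth. DNA will be diluted to overcome inhibition, and the porA short variable region will undergo triplicate high-fidelity amplification and deep sequencing alongside blanks. Exact variants will be retained if they are non-chimeric, lack stop codons and exceed ten reads overall. Libraries will be subsampled equally after rarefaction confirms adequate depth.

Direct profiles will determine classification and predominance, and harvests will document culturability. Their disagreement will be expressed as Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), using each type's two proportions. Birds with only matching isolates will remain unclassified. Because validation is limited, a known mixture will be sequenced to assess amplification bias.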